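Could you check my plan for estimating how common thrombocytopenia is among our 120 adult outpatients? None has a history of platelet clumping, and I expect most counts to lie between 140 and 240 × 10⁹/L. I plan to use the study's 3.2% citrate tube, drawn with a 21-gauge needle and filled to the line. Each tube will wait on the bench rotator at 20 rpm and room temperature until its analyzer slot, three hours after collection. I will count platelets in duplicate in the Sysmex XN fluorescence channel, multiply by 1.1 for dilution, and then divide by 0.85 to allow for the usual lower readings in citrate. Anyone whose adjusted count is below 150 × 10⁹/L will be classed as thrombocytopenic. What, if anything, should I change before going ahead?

The weak point is the fixed 0.85 correction, although several other things could bias the count. A 21-gauge needle is unlikely to activate many platelets, filling to the line justifies the 1.1 dilution factor, and the fluorescence channel is precise in this range. However, it cannot count platelets individually once they have stuck together, and duplicates would share that error.

Does the absence of a clumping history remove this concern? Such histories usually come from EDTA samples. Citrate leaves enough ionized calcium for normal platelets to aggregate, and counts tend to fall with storage. Three hours of rotation may increase that loss by repeatedly bringing platelets into contact. Dividing by 0.85 assumes that these tubes lose 15%, with little variation between patients, and nothing stated establishes that for this handling.

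An average correction might suffice if counts lay far from the cutoff, but many here will be close. A patient with a true count of 170 who loses 30% would be reported as 170 × 0.70 ÷ 0.85 = 140 × 10⁹/L, and wrongly included. One at 140 who loses only 5% would be reported as 140 × 0.95 ÷ 0.85 = 156 × 10⁹/L, and missed. These losses are illustrative, but such errors need not cancel. Prompt counting without rotation should reduce them, though the factor would still need validating.

The plan should therefore change to an additional EDTA tube, kept stationary at room temperature, inverted gently before analysis, and counted in the same channel with neither correction. Counts should be stable at three hours, and the 150 × 10⁹/L cutoff then applies directly. Confidence is high that this will classify patients more reliably, although the size and direction of the citrate error remain uncertain. As one precaution, low or flagged counts should have a smear examined for EDTA-dependent clumping.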